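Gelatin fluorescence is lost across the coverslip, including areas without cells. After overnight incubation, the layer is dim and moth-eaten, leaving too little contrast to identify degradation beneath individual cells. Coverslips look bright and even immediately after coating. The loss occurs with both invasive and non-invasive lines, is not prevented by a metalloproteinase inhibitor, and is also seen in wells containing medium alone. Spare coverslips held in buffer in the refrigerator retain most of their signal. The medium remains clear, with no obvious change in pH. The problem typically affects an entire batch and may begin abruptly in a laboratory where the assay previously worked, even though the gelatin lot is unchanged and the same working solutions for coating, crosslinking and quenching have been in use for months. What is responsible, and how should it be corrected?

The likeliest cause is deteriorated glutaraldehyde. Poorly crosslinked gelatin stays put in the cold but dissolves at 37°C, explaining the cell-free loss and the surviving refrigerated spares.

Replace the working solution with 0.5% glutaraldehyde in PBS, diluted that day from a new EM-grade ampoule, and crosslink for 15 minutes. Make fresh borohydride too, since it decomposes within hours in water, and discard the affected coverslips.

To confirm, incubate coverslips made with old and new glutaraldehyde overnight at 37°C in both PBS and complete medium. Loss only with the old reagent settles it. If both fail only in medium, suspect serum proteases and change the lot. If everything fails, replace the poly-L-lysine and gelatin working solutions and acid-wash the glass. Test one cell-free coverslip from each future batch.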